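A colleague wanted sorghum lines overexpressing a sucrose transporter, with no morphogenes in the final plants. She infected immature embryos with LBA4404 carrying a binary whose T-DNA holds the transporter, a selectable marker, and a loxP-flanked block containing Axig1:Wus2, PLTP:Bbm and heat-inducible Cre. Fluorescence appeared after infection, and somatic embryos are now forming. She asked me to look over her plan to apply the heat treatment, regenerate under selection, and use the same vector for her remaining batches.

Most people would keep the established vector, induce excision and genotype the shoots, and that is the right course here.

The one thing worth checking is where WUS has to act. Axig1 is a weak promoter, which becomes a concern when the morphogenes arrive in one Agrobacterium culture and the trait in another. The desired cells then have no Wus2 of their own and rely on their neighbours. That arrangement calls for a strong promoter such as PLTP on Wus2, and Axig1 may produce no trait-bearing plants at all.

Her transporter and morphogenes lie on the same T-DNA. A cell receiving it intact makes its own WUS, and modest expression is enough for that cell to regenerate. Cre removes the morphogenes afterwards. Changing the promoter would cost cloning time without addressing any problem she has.

I told her to proceed with the heat treatment and selection. She should confirm the transporter and the excision by PCR, discard plants retaining Wus2 or Bbm, and compare T-DNA junctions before counting shoots from one embryo as separate events.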